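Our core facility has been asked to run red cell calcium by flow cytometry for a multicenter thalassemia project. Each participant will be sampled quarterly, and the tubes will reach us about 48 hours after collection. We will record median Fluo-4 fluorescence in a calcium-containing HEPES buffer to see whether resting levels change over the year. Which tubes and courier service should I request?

Most people would choose ambient heparin, to keep calcium available and pumps running. Over two days, however, warm cells run short of fuel and become leaky to calcium, inflating the baseline. Request citrate-phosphate-dextrose-adenine (CPDA) tubes, filled completely, chilled promptly and carried at 4°C without freezing. Cold and nutrients protect the cells, and your buffer restores calcium.

Findings differ among laboratories, and this microscopy-based advice is untested in cytometry. Run patient and healthy samples fresh, then daily through three days of mock transport. Proceed only if stored-to-fresh drift is small beside the changes you seek.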